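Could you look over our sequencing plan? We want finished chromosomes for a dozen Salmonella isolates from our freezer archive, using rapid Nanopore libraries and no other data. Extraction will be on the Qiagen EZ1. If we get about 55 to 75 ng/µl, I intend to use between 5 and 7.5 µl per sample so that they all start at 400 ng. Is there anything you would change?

A rapid library is made by a transposase working directly in the sample you add, so the eluate is as much an ingredient as the DNA. With EZ1 extracts, anything over 2 µl inhibits the preparation. My grounds are bench observations, as opposed to a documented side-by-side test, but I would change your volumes.

Fix the volume and let the mass vary. After Qubit measurement, your range would give 110 to 150 ng in 2 µl. That is around the 125 ng at which diluted, unpurified DNA can close a Salmonella chromosome from long reads. There is no need to purify the whole set to reach 400 ng, as doing so routinely does not detectably improve the reads or closure.

Should a tube come out far weaker than you expect, clean that one with 1× AMPure beads, elute in 20 µl of water, remeasure, and use up to 400 ng in 7.5 µl.

Otherwise, give every barcode 2 µl of extract and 5.5 µl of water, sequence for 48 hours, and assemble with Flye, followed by Canu for any unclosed chromosomes.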